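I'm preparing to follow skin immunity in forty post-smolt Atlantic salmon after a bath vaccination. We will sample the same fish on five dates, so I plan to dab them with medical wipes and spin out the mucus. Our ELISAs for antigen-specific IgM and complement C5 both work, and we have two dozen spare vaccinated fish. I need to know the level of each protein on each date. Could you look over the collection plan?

Choose the absorbent separately for each assay. Wipes tend to preserve IgM but retain C5, so your C5 could read low or vanish however consistently you sample. Gauze tends to do the reverse, and cotton loses both. The evidence covers few products, so check yours.

1. Scrape about twenty spare fish, and divide each sample into 300 µL aliquots.
2. Load these into 0.45 µm centrifugal filters holding comparable amounts of wipe or gauze, with an absorbent-free control for every fish.
3. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins, keeping matched aliquots on one plate with a dilution curve.
4. Calculate 100 × absorbent concentration / control concentration. For each protein, select the material with high, consistent recovery in weak and strong samples.
5. Confirm that your choices collect enough liquid without harming skin, especially gauze, whose performance on live fish is less established.

On sampling days, apply separate pieces to fixed, untouched positions. Keep them in separate tubes on ice, spin within two hours, and freeze at −80°C without pooling.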